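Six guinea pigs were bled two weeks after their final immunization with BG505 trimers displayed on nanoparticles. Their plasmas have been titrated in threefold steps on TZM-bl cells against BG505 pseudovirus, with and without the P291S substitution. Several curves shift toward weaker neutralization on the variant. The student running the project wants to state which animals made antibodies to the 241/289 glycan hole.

Test the 241, 289 and 465 knock-ins separately, together with mutants at 339, 363, 392, 357–360 and 396, before naming any epitope. The reason follows from how a titer falls.

A mutation lowers ID50 when it disables antibodies responsible for neutralization. If their contributions roughly add, R = 100 × mutant ID50 / parent ID50 estimates the percentage left working. Take R below 50 as a loss.

Let H and C be the fractions of activity directed at the hole and C3/V4. P291S can disable both, giving R ≈ 100 × (1 − H − C). Even complete escape therefore reveals only their sum.

Separating them requires mutations with different reach. S241N loss with C3/V4 mutants spared points to H, although footprints must exclude fusion-peptide antibodies. Changes at 357–360 or 396 reach C but also C3/465, creating another sum. Within that sum, reliance on glycans 339/392 with S241N tolerated supports C3/V4. T465N loss with both other knock-ins tolerated supports C3/465, tentatively, since T465N is untested on guinea pig C3/V4 antibodies.

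If only P291S registers, the epitope stays unresolved.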